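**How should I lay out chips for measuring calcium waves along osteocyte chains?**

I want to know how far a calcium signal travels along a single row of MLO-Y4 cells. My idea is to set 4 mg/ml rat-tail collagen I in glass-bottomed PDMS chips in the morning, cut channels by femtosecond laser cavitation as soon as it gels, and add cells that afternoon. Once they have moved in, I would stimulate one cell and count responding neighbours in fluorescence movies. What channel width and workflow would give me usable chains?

**Best answer**

Aim for 8 µm, but first move the casting to the previous day. In this collagen, cell-sized channels cut just after gelation close when the cavitation bubbles collapse. Your cells would have no lumens to enter, and you would have no chains to record. Channels cut in day-old gel stay open, possibly because the collagen has had longer to crosslink.

1. Treat the glass and PDMS with aminosilane, followed by glutaraldehyde, to help keep the collagen attached.
2. Cast the collagen, let it gel thermally, and keep it hydrated for 24 hours before it goes under the laser.
3. Set up the optics. One workable combination is 800 nm light at 1.2–1.4 W through a 40×, 0.8 NA water objective. At 50 µm depth, exceeding roughly 2 × 10⁵ J/cm² produces cavitation and lumens of 8–10 µm. Lower doses leave tracks no more than a micrometre across.
4. Calibrate on a spare day-old chip at the depth you will use. A fixed dose gives narrower horizontal channels as you go from 50 to 200 µm deep.
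5. Write the experimental channels at 8 µm. Although 12 µm improves connectivity between cells, it lets several in together, which would confuse your count along the row.
6. Let the bubbles clear, then inspect the lumens by confocal reflectance.
7. Perfuse fluorescent beads of about 0.5 µm. Do this while the channels are empty, since cells will obstruct the beads.
8. Seed the chips that pass beads, and record from continuous single rows once they form.

For a laser booking at ten on Wednesday, have the collagen set by ten on Tuesday.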